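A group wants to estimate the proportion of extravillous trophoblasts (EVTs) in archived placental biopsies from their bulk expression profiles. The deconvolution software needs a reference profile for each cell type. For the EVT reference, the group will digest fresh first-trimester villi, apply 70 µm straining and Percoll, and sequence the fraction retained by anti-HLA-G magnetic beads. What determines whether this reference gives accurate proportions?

Digestion sheds multinucleated syncytiotrophoblast fragments, which are weakly HLA-G positive and can reach the bound fraction. The reference therefore becomes M = (1 − f)E + fS, where E and S are the EVT and syncytial profiles and f is the fragments' RNA share. Fitting M can credit a biopsy's syncytial RNA to EVTs, distorting the proportions.

Making M approach E requires reducing f before lysis. Inspect the eluate microscopically, pipette away the large multinucleated bodies and sequence the small mononucleated cells. Typical carryover is poorly established, so count fragments before and after removal.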